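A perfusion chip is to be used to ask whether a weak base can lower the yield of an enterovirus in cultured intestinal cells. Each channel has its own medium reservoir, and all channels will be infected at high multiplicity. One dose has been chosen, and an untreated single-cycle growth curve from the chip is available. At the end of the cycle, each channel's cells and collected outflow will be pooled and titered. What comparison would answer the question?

Most people would perfuse the drug from the end of adsorption onward, reasoning that a drug present at every stage must reveal any sensitive stage. Working through what the titer represents shows the gap in that reasoning.

A final titer reflects the infectious virus accumulated over the whole cycle. It depends on both the dose and the history of exposure. Write Y(t) for the yield when the drug is first supplied at time t and left on, and C(t) for the yield of a drug-free channel whose reservoir is switched at the same time. The drug's effect is then R(t) = Y(t)/C(t).

Continuous perfusion measures R(0) alone. To conclude from it that the drug cannot lower yield, one must assume that a shorter exposure never inhibits more than a longer one. That assumption fails for enterovirus D68 in H1HeLa cells. There, 20 mM ammonium chloride from the end of adsorption leaves final yield normal, while first adding it at three hours sharply lowers titer and reduces viral RNA. Cells may compensate during long exposure, or sudden addition may deliver a shock from which only early-treated cultures have time to recover.

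Extra channels on the same schedule only estimate R(0) more precisely. A second value of t is needed, and simply choosing a late one can miss the effect. The reversal is not established for this weak base or these cells, so the design should check for it.

1. Read the midpoint, m, of the exponential rise from the chip's own growth curve.

2. Infect parallel channels, and start the same dose at either time zero or m, maintaining it until harvest.

3. Give each group a drug-free control with matching reservoir switches.

4. Harvest together, and calculate R(0) and R(m).

If R(m) is clearly lower than R(0), schedule matters here, and the drop should be reported as a drug-sensitive window. If both are near one, report no effect on yield at that dose and those two times.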